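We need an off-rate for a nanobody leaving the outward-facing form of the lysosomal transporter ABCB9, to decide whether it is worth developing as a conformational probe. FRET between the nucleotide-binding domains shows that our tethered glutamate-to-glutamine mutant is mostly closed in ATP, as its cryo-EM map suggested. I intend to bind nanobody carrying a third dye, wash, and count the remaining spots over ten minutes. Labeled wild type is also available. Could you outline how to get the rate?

Your decay will give the outward-facing off-rate only if the transporters stay in that state while you watch. If they open repeatedly and shed nanobody while open, you could discard a good probe.

Neither the map nor the histogram settles this, because both describe how common closure is. A molecule alternating between 40 seconds closed and 10 open is closed 80% of the time, yet opens about a dozen times during your experiment. Catalytic mutants can behave this way because ATP-bound closure is reversible. Depending on the transporter, they hold for seconds or for tens of minutes.

1. Compare two candidates, the mutant and wild type plus 1 mM orthovanadate, against untreated wild type. Supply 5 mM Mg-ATP and saturating peptide to all. Vanadate requires hydrolysis and does not close every transporter, so it needs checking too.

2. Allow many turnovers, checking new fields until the high-FRET share stops rising. Start with ten to twenty minutes, although that timing is untested. Include the ligands in every wash and imaging buffer.

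3. Record for longer than the untreated closed dwell. Begin with 300 ms frames at low power, accepting that short openings may escape detection. Ten-minute traces will need considerably less light.

4. Report molecules that never close, and omit them from rate fits. Determine closed occupancy and dwell times for the rest.

5. Separate permanent signal loss from reversible FRET drops. Estimate k_bleach from closed segments censored at opening, then calculate 1/τ_closed = 1/τ_observed − k_bleach.

6. Choose a candidate only if it clearly outlasts untreated protein. Even keeping half closed for ten minutes takes a lifetime of about 870 seconds. Recheck with nanobody bound, since binding may alter it.

7. Follow FRET during the washout. Divide nanobody disappearances from closed molecules by total closed, bound time, then subtract the third dye's separately measured bleaching rate.

If neither trap holds, the last step still works with each record censored at its first opening, but you will need more molecules.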